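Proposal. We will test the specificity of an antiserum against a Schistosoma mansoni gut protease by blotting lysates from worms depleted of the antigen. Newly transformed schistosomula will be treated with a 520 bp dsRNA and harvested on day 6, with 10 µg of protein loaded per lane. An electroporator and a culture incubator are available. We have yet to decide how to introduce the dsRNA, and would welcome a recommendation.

Review. The delivery method will presumably be borrowed, and published methods often join a conspicuous loading step to an unremarked period of contact. Readers copy the conspicuous step, although the quiet one may be responsible for the result.

Here, an electroporation protocol that tips 30 µg of dsRNA into 1 ml of culture also provides a full soaking dose. If the authors copy the pulse but wash afterwards, the band may barely fade, and a specific antiserum could be rejected as cross-reactive. Expect only 0–15% knockdown of gut transcripts that way, and about 50% for tegument. Soaking by itself gives around 75% or better for both, probably because ingestion begins soon after transformation.

I recommend leaving the electroporator out. Culture about 400 worms per 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA for all six days, beside irrelevant-dsRNA controls. As not every laboratory finds the same, pilot this gene first, using qPCR primers outside the dsRNA region. Interpret the blot only for batches in which the transcript has clearly fallen.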